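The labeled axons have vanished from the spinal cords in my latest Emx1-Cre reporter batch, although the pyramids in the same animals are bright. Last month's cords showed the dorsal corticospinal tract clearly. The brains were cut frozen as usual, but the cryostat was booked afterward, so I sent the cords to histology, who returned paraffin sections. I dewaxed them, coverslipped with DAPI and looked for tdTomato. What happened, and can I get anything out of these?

Paraffin processing almost certainly destroyed the tdTomato fluorescence. Alcohols, xylene and hot wax denature fluorescent proteins, and the bright pyramids show that the tract was labeled. The protein should still be there, so you have a good chance of recovering the signal with an antibody.

Use spare slides or request recuts from the blocks. Dewax, rehydrate and retrieve in 10 mM citrate, pH 6, at about 95°C for 20 minutes. Cool, block in 5% normal serum, and incubate overnight at 4°C with a rabbit anti-RFP that recognizes tdTomato, such as Rockland's, trying 1:200 and 1:500. Detect with a far-red secondary or HRP polymer and DAB to avoid autofluorescence. If the mounted slides are all you have, soak off the coverslips in PBS, assuming an aqueous mountant.

Start with cervical sections, looking at the base of the dorsal columns. Include a no-primary control and a frozen medulla section to confirm that the antibody works. If staining is weak, try Tris-EDTA at pH 9, then tyramide amplification. Expect the tract to show better than individual collaterals, which thin sections cut into fragments.

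Next time the cryostat is booked, fixed cords can wait several days in 30% sucrose at 4°C, or months frozen in OCT at minus 80°C.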